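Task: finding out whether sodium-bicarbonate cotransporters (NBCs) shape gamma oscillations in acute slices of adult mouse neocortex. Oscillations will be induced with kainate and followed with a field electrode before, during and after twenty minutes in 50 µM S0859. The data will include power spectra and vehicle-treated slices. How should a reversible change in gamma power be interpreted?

Likely difficulty: gamma oscillations depend on GABA-A signalling, and S0859 can block it. In mature cultured hippocampal neurons, 50 µM abolishes spontaneous GABA-A currents, with onset in 2–4 minutes. Whether this happens in slices is not established, so check yours before interpreting any change. Vehicle and washout tie an effect to the drug without showing whether inhibition was lost. Measuring pH does not help, because transport inhibition and GABA-A block can coexist.

Check: patch neurons in slices of the same age and region, with 1 µM tetrodotoxin to stop spiking. Apply the GABA-A agonist isoguvacine focally. A concentration of 30 µM works in culture, so confirm that it gives a clear baseline response in your tissue. Then repeat the applications during S0859, at your experimental dose and for the full twenty minutes.

If the responses fall, the drug cannot establish a role for NBCs in the oscillation. If they hold, this confound is unlikely.

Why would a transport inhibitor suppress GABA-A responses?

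The block in culture is postsynaptic, since responses to directly applied agonist are strongly suppressed too. Its molecular target is unknown. Direct action on the receptors would fit its speed and completeness, but NBC inhibition might instead reduce currents by shifting pH or anion gradients. Either would confound your recording.

Confirmation: even with intact responses, you need independent evidence. NBCe1 deletion is workable in embryonic mouse hippocampal cultures, compared with wild-type littermates, and those neurons still respond to isoguvacine. The mice die young, however, so that approach does not transfer directly to adult slices. A negative deletion result also leaves other isoforms open.

Decision: credit NBCs only when agonist responses hold and an independent manipulation agrees in your system. If you have not excluded the block, report that S0859 changed gamma power and that loss of GABA-A signalling has not been ruled out.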